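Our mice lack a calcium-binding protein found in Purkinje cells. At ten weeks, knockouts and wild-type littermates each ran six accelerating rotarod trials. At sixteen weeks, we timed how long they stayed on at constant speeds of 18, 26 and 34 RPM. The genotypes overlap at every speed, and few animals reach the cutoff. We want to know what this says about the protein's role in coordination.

Sketch latency as untrained performance plus a gain from practice. Subtracting knockouts from controls gives:

Observed gap = untrained gap − (knockout gain − control gain).

Six trials each equalises exposure, but the gains can differ. If knockouts learn enough to catch up, the gap vanishes at every speed, even though they practised on another protocol.

To remove the gain terms, test naive littermates. Failing that, reduce them with an unfamiliar, rapidly reversing rod, repeating the constant speeds at that age. Meanwhile, report no detectable difference in previously trained mice, with a compensated deficit not excluded.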